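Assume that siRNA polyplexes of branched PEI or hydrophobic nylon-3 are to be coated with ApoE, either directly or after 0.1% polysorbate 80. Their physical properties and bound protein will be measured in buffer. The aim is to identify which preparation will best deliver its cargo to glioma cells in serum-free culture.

Ranking by bound ApoE would select a preparation that cells don't take up. A gel reports protein recovered with particles, and polysorbate increases that amount while abolishing uptake. Size and charge describe particles in buffer, where precoated PEI looks nearly normal. It follows that delivery must be measured on cells. Skip the polysorbate and add ApoE directly, which mainly helps nylon-3 uptake. Compare trypan-blue-quenched fluorescence with uncoated polyplexes and free siRNA, then measure knockdown against scrambled siRNA. Keep ApoE only where it beats the uncoated carrier.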